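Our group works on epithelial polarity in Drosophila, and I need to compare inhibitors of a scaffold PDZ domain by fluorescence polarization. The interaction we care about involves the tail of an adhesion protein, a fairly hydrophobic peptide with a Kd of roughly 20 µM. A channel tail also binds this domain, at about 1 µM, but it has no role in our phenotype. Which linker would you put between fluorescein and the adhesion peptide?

I would put the fluorescein on the channel tail. Its biological role is irrelevant to reporting occupancy of the groove. Your adhesion peptide would need about 20 µM protein for half binding, blunting inhibitor potency, and no linker guarantees that it will dissolve once labeled.

First check that both tails use the groove, for example with a groove mutant. Order the proven channel fragment with an amino-terminal dye, leaving its carboxyl terminus free, and order the adhesion peptide plain.

Confirm that the tracer dissolves, then measure its Kd. For half binding, total protein should equal Kd plus half the total tracer concentration. A Kd of 1 µM with 40 nM tracer calls for 1.02 µM.

Now add increasing adhesion peptide, up to about 400 µM if it stays dissolved. Accept the assay only if polarization drops sigmoidally toward that of free tracer, and include this control in each run. Fit inhibitor curves to the full competitive equilibrium, then verify the best compounds in an adhesion protein pull-down, since the two tails may make different contacts.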